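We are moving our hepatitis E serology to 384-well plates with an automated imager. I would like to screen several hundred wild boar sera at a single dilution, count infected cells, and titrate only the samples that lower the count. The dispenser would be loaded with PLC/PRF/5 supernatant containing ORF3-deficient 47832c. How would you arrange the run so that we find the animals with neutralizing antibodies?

Treat the whole virus batch with 1% sodium deoxycholate for 2 hours at 37°C and ultrafilter it before loading the dispenser. ORF3-deficient virus from PLC/PRF/5 supernatant is still quasi-enveloped, which puts its capsid out of reach of antibodies. With untreated stock, your imager would count plenty of infected cells even in wells with potent serum, and those animals would never reach the titration stage.

As a workable starting protocol, clarify at 3,220 × g for 7 minutes and hold back an untreated aliquot. Add the detergent from a 10% (w/v) aqueous stock. After the incubation, spin in 50,000 molecular weight cutoff polyethersulfone units at 3,320 × g for 10 minutes and pool the retained virus, which remains infectious.

Titrate that pool in the 384-well format to set the dose. Matching wild-type RNA copies would give too few infected cells, because the mutant is less infectious per copy. Screen with positive and negative sera on every plate, then take the hits through fourfold dilutions against the same stripped batch.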